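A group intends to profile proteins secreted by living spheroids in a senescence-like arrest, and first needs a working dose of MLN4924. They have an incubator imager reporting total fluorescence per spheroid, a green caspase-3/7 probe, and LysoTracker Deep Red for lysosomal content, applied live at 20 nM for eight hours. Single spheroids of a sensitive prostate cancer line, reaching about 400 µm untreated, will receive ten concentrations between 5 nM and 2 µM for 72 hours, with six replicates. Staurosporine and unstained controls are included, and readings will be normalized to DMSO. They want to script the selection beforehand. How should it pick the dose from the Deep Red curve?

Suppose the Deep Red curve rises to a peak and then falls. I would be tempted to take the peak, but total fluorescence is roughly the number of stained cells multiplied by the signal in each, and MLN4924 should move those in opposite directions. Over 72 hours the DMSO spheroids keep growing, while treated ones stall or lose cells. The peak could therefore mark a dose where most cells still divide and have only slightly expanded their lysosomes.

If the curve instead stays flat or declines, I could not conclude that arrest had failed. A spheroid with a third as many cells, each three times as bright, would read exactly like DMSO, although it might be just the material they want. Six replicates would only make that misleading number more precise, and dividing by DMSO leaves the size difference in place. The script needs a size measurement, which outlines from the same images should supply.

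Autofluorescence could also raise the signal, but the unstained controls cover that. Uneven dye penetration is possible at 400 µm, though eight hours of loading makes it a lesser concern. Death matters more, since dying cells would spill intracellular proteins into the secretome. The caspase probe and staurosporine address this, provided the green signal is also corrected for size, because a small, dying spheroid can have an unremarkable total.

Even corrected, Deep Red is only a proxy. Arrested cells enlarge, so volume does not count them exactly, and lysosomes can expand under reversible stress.

Nor do I know that arrest will brighten these spheroids appreciably within 72 hours. Fewer cells are to be expected, but the gain per cell is an assumption that I cannot test by thinking about it.

Here I have to lean on experimental findings, which cover only a few lines and brief exposures. Total Deep Red can simply follow the amount of living tissue, falling with MLN4924 dose alongside ATP, while arrested spheroids show only a slight gain in mean intensity. A script waiting for a clear increase could then pass over a good dose. Reading ATP in the same wells after imaging would show whether their line behaves this way.

I would write the script to expect a descending curve and to seek no maximum, corrected or otherwise. It should choose the lowest dose whose spheroids are intact, smaller than DMSO and unchanged in area over the last day, with mean Deep Red maintained and caspase per area near baseline. That identifies likely living arrest, and they should confirm senescence with independent markers in parallel spheroids before collecting medium.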